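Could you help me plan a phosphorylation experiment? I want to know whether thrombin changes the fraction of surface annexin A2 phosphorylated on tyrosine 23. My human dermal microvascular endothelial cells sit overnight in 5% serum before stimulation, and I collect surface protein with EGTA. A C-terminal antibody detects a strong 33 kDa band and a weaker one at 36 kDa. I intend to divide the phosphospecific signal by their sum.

A 33 kDa annexin A2 band from serum-grown endothelium can contain two nearly identical N-terminal cleavage products, one made by plasmin and one by a chymotrypsin-like activity that probably comes from serum. Clipping can remove your phosphorylation site while sparing the C-terminal epitope, so your ratio could track proteolysis. A plasmin inhibitor alone would leave the other, possibly larger, source of cleavage.

1. Strip the old surface protein for 20 minutes at 4°C with 10 mM EGTA in Hank's solution lacking calcium and magnesium.
2. Return the cells to medium containing both 0.66 µM α2-antiplasmin and freshly added 30 µM chymostatin. Keep both present through stimulation, within a total of 24 hours.
3. Include uninhibited and single-inhibitor wells, because this approach rests on qualitative blots from one cell line.
4. Elute and compare with stripped-cell lysate. Calculate your ratio only when signal below 36 kDa is very faint.

Confirm that your cells still respond to thrombin, and check the medium, because these inhibitors can increase release of membrane-bound annexin A2.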